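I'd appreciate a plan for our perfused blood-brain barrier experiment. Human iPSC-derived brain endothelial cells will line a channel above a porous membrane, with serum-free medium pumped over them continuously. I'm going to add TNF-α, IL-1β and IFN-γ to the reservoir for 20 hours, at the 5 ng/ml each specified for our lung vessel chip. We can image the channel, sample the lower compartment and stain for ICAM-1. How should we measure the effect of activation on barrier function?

Most people would carry the lung chip dose over and compare treated with untreated channels. The risk is that the extra permeability would come from lost cells. On static nanomembrane chips without serum, overnight exposure of iPSC-derived brain endothelium to 10 pg/ml each gives activation and some leak. At 25 pg/ml most barriers are disrupted, and at 50 to 100 cells are visibly lost. Nobody knows why so little is harmful. The pattern comes from one line and isn't established under flow, so you need your own dose curve.

First, perfuse separate channels with 0, 1, 10, 25, 50 and 100 pg/ml of each cytokine, and include your 5 ng/ml. Use the medium, flow rate and duration you intend to keep, and deliver everything on the apical side.

Second, scan the living layers by phase contrast before any assay. List every channel that is too damaged to continue, as leaving it out would understate the injury.

Third, measure lucifer yellow passage, because microscopy misses some leaks. An hour works on static chips, so check that it gives a readable signal in yours. Measure coated, cell-free devices under matching conditions and calculate 1/Pe = 1/Ps − 1/Pm. Here Pe belongs to the endothelium, Ps to the complete system and Pm to the blank. If fluid crosses the empty membrane too freely for a blank, as with dual-scale membranes with 3-μm pores, report Ps.

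Fourth, compare with unstimulated, perfused channels. You can call Pe up to 0.6 × 10⁻³ cm/min tight as long as those controls qualify.

Fifth, express ICAM-1 relative to controls run at the same time to confirm activation.

On static chips, the starting doses would be 10 pg/ml for activation and 25 for breakdown, but let your curve decide. Move down if cells disappear, and move up from a tight layer only if the response you need is absent. Run the main experiment at a dose that raises ICAM-1 with the channel still fully lined.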